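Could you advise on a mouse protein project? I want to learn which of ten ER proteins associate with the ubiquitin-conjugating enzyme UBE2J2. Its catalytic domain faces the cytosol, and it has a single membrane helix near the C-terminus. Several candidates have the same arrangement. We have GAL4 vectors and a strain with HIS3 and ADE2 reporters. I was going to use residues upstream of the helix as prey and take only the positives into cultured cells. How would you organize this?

Make full-length UBE2J2 your first prey, and run your shorter construct beside it. The precedent is LsNAC069, a tail-anchored lettuce transcription factor that works selectively in standard GAL4 assays and loses real interactions when its anchor region is removed. That need not carry over to a mouse enzyme, but if it does, your filter would discard good candidates. You don't have to settle whether the tail binds directly or concentrates partners at a membrane, as the constructs are identical either way.

Put the GAL4 domains at the N-termini. Keep native stops on the intact prey and baits, remove any cleavable signal peptides, and end the deletion immediately before the helix. Score both reporters with empty-vector and unrelated-protein controls, then blot. An expressed deletion that fails where the intact prey succeeds shows that the signal needs the anchor region. If both fail, try an anchorless bait or split-ubiquitin.

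Yeast positives need confirmation, so use co-localization and reciprocal co-immunoprecipitation with N-terminal tags and an anchorless control. Advance the specific hits from intact UBE2J2 even when the short prey misses them.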